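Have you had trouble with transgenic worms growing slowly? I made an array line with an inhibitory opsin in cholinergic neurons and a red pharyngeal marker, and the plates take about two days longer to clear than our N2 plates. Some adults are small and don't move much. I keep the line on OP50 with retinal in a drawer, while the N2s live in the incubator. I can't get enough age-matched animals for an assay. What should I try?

Slow growth is common with arrays, but your culture conditions differ too. Grow both strains in the same incubator, wrapped in foil, with and without retinal.

1. If only marker-positive worms stay small and sluggish regardless of retinal, suspect array toxicity, my best bet for those adults. Try independent lines or reinject the opsin at 5 to 10 ng/µl.
2. If everything recovers, the drawer was probably cool or leaking light.
3. If only retinal plates suffer, restrict retinal to the final 16 to 24 hours and pick under dim red light.

For age matching, let 20 to 30 marker-positive adults lay for four hours on each of several plates, then pick fluorescent L4s the day before testing. Their nonfluorescent siblings make handy controls.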